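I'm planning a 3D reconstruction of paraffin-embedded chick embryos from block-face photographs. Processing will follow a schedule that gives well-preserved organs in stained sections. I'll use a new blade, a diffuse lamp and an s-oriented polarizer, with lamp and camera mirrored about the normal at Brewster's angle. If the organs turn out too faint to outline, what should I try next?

Best answer: Poor processing would be most people's guess, but your schedule preserves the organs well.

Consider instead how completely you are selecting one kind of light. When a measurement is dominated by reflection from an outer finish, differences within the material can be lost, and more exposure just brightens the reflection too. That probably explains why brain in paraffin shows mostly knife marks at this exact angle. Your embryos share the wax and the optics, so they may look featureless while being perfectly good.

Try giving up a little alignment. Stop at a face crossing several organs, leave the polarizer and camera set, and take pictures with the lamp a few degrees higher, angled down, at several offsets. This recovers contrast in brain, but embryos need their own test. Look for borders that match a stained section, and retreat if organs still under the wax appear. Once you have fixed the lamp, identify organs by shape and position, because the move can flip gray/white brightness in brain and might reorder your tissues too.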